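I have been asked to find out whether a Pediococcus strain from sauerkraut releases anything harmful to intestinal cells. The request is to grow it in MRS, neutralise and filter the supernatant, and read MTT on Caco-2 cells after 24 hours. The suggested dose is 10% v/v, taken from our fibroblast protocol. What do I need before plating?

I need to know what MRS alone does. About 3% halves the BEAS-2B signal in a day, while H69 needs tenfold more, so I can't borrow a dose. Caco-2 might resemble either or neither.

I'll run uninoculated, pH-matched broth twofold from 40% to under 0.1% for 24 hours, with untreated wells and cell-free blanks. The highest dose keeping about 90% of the signal is my limit. If 10% passes, I'll use it beside matched broth. Otherwise I'll go lower with both and see whether any bacterial effect shows there.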